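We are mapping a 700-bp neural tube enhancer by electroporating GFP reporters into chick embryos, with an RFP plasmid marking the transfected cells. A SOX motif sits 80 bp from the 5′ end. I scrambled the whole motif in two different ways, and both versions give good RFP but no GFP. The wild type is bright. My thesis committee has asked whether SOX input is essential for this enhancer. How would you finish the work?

First find out whether the enhancer works with that entire end missing. Two scrambles guard against creating a new binding site, but both might leave a faulty protein complex that shuts down the remaining sequence.

Remove about 120 and 180 bp from the 5′ end, since deleting only the motif could cause another local disruption. Electroporate these beside the wild type and scrambles. Count GFP-positive embryos among RFP-positive ones, noting pattern and brightness.

If the truncations are also weak, activating input is supported, although they remove other sites too. If either stays active, the remainder can work without this input. In that case, invert roughly 60 bp around the motif in both the wild type and a scramble, then repeat with shifted breakpoints. Recovery of the mutant supports local disruption, provided the unmutated inversion works. Nobody knows how common such rescue is.

Before telling your committee that SOX is unimportant, especially if nothing recovers, mutate neighboring sites singly and with the scramble. Brighter or restored GFP suggests a repressor whose removal concealed a real activator. Limit your conclusion to the reporter.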